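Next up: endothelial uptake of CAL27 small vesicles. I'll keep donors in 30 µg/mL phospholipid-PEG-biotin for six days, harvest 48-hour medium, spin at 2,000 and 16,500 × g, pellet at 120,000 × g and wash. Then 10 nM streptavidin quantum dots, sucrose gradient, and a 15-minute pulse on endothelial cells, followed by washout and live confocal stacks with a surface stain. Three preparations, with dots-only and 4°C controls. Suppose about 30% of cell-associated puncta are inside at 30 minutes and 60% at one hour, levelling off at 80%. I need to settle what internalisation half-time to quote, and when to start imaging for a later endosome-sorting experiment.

My first thought is whether six days with biotinylated lipid leaves the donors secreting unrepresentative vesicles. A change in yield wouldn't affect a percentage of cell-associated puncta. To shift the timing substantially, the label would have to alter how vesicles engage the cell. Modest incorporation of a PEG lipid is generally well tolerated, so I'd expect a small effect and simply describe the vesicles as labelled. The gradient and dots-only control address free dots, while the 4°C control tests my inside-versus-outside scoring.

I also consider the counting. Vesicles sharing an endosome merge into one punctum, understating entry, while surface vesicles detaching would overstate it. Either could shift the estimate by some minutes, but a large error would require total puncta per cell to fall markedly, which I can check in the same stacks.

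With a plateau of 80%, half-maximal internalisation is 40%. Interpolating between 30% at 30 minutes and 60% at one hour gives 40 minutes, and an exponential with a short lag gives about 37. Half of all puncta are inside at roughly 45 to 50 minutes, which is a different quantity.

I'd quote an apparent half-time of about 40 minutes to the 80% plateau, stating whether the clock starts at addition or washout, since the pulse spreads binding over 15 minutes. For sorting, I'd start imaging straight after washout, because over a third of eventual entry has happened by 30 minutes. I'd sample most densely through the first hour and continue for at least two to three hours.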